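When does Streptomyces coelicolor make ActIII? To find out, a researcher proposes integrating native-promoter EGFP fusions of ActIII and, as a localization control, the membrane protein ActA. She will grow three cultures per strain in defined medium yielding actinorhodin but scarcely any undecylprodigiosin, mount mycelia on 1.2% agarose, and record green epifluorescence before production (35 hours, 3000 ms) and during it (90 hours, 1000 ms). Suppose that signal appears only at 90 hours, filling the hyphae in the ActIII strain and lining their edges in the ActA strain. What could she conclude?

The main alternative to consider is that older Streptomyces mycelium develops its own fluorescence, which could mimic induction. To explain this result, however, that background would have to fill the hyphae in one strain and line their edges in the other, despite the same host, medium and age. The comparatively dark interior of the ActA hyphae limits how much cytoplasmic background there can be, and each pattern fits its tagged protein. The pigments are also poor candidates, since their fluorescence is mainly red and undecylprodigiosin is scarce. An untagged strain would quantify the background, but is unlikely to overturn the reading.

The unequal exposures work against a false induction. The early images collect light for three times as long and still show nothing, so the later increase is, if anything, understated.

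She could reasonably conclude that ActIII is undetectable at 35 hours and has accumulated by 90 hours, alongside ActA and actinorhodin production. Its distribution is consistent with a cytoplasmic enzyme, while ActA sits at the cell periphery as expected. Detectable accumulation begins somewhere between those times. Finding the onset would take intermediate samples, and because EGFP persists, the signal does not show that synthesis is still continuing at 90 hours.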